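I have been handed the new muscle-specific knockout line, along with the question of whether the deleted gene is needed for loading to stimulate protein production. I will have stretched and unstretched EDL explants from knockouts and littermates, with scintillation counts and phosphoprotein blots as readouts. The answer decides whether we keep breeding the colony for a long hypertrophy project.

A flat knockout response means nothing unless normal muscle responds in my bath. I would ordinarily reach for Krebs-Henseleit with glucose and 1× MEM amino acids, but there mTOR can respond to stretch while synthesis stays apparently unchanged. Both genotypes might look alike, and the blots would falsely reassure me.

I will use high-glucose DMEM throughout instead. The evidence behind that choice is narrow, so spare wild-type mice go first. Only when their stretched muscles incorporate more tracer than their resting ones will I commit any knockouts.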